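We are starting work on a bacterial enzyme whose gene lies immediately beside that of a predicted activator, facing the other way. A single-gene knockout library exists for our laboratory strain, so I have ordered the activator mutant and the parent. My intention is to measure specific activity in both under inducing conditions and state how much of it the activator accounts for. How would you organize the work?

Begin at the computer, because the comparison only works if the mutant still has an intact enzyme gene. Libraries are built from gene boundaries that are sometimes revised later. In the E. coli Keio collection, for instance, deleting yqhC also took away the start of its target, yqhD. A strain like that can look wholly dependent on an activator whatever the truth is, however often you repeat the assay.

First, obtain the primers used to construct your mutant and find their homology arms in the parent sequence. The DNA between them is gone. Sequencing across both ends of the cassette gives the same information.

Second, view that span in the latest annotation, on both strands. Look for any neighboring coding sequence, promoter, ribosome binding site or regulator binding site inside it.

Third, decide whether the strain is usable. If the enzyme gene or its control region is damaged, its phenotype reflects a combined disruption and cannot quantify regulation, even after cassette excision.

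Fourth, replace a damaged strain with a deletion confined to the activator's coding sequence, keeping the DNA between the genes, and sequence the junctions. Where control elements are poorly mapped, make one deletion from just past the start codon and a second from farther inside. Matching phenotypes support regulation. Differing ones suggest a local effect or a partly functional activator.

Fifth, assay these together with the parent, an enzyme knockout, knockouts of any co-regulated genes, and an unrelated mutant carrying the same marker.

Sixth, compute (parent − clean activator knockout) / (parent − enzyme knockout). If losing the activator might change other enzymes that use your substrate, measure that strain's background separately in a double mutant.

Finally, express only the activator from a plasmid. Activity should return if the target is intact. This test and the formula follow from standard genetic logic. How often library deletions damage neighbors is uncertain, so let your own map decide whether to rebuild.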